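If you imaged cell nuclei for a living, you'd assume that nearly salt-free water would swell them, if it did anything. But move fixed nuclei abruptly into acidified water, as you might to make a DNA dye blink, and they shrink. Distances read short, and we don't know the reason.

Now take nerve terminals floating in a tube. You'd think that brief, cold formaldehyde would leave them as they were. They clump, probably because the linking reactions never quite stop, and sizes read large. So twice the preparation has changed the measurement, and twice a sensible guess has failed.

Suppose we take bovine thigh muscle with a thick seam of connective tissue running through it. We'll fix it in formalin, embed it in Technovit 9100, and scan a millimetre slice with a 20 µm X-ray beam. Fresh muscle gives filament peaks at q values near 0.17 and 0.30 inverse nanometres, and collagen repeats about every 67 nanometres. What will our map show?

Notice that our numbers belong to fresh material, and our specimen is far from fresh. Whenever you immobilise soft matter chemically, you risk moving it too. The filament lattice is our nucleus, and embedding is our acid bath, though I'm claiming no common mechanism. Your sensible guess is a bright seam amid ruined muscle. Search at native positions and you may find neither, and decide that everything was destroyed.

Here is what you couldn't guess. In this resin, collagen's peaks can disappear completely, while the muscle (1,0) and (1,1) peaks survive at about 1.4 times native q. Toughness doesn't predict that. Nor does ethanol alone, which removes the muscle peaks. The evidence is slight, so scan a fresh piece and one taken just before embedding as well. Then start your muscle fits at 0.25 and 0.43, with wide bounds, and fit collagen only if the summed profiles along the seam actually show its peaks.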